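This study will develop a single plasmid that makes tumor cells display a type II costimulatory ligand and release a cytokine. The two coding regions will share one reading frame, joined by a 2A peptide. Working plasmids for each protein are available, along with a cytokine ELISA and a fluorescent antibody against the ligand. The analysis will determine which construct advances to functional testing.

The default candidate will be ligand, then 2A, then cytokine. Although the reverse order spares the ligand's C-terminus the 2A remnant, it can nearly eliminate surface display while secretion appears normal. ELISA alone will therefore never qualify a construct.

Because evidence for this effect is limited to one protein pair, we will compare both orders with the separate plasmids at equal total DNA mass. At about 48 hours, we will measure ligand by flow cytometry on intact cells and cytokine by supernatant ELISA. Any order that loses either product will be rejected.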